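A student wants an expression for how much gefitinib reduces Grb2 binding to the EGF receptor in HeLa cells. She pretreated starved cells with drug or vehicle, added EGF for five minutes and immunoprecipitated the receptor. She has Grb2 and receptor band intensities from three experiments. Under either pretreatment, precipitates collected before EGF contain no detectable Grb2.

A quick comparison of stimulated lanes would mistake blocked release for stronger binding if the stimulus dismantled the complex, as EGF does with calmodulin and KSR1. Here there is no resting complex to release, so the ordinary comparison holds.

Recovered Grb2 scales with captured receptor and its occupancy, so define R = Grb2/receptor after background subtraction. Stimulated R equals resting R plus the change caused by EGF. Both resting values are effectively zero, leaving only recruitment. Fractional inhibition is therefore 1 − R(drug)/R(vehicle), using stimulated samples. Calculate it within each experiment, then average.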